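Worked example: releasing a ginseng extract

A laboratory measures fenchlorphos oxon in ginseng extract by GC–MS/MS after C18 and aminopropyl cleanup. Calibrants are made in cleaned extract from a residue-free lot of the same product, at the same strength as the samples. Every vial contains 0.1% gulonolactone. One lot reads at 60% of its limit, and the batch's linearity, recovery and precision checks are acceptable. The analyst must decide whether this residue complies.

The residue complies, and the concentration should be reported as measured.

A reading at this level would deserve suspicion if it came from a curve prepared in pure solvent. Against such a curve, fenchlorphos oxon and paraoxon-methyl in herbal extracts can appear at roughly half their real concentration, even with gulonolactone in all vials. The protectant may act with the matrix to lower their signals, although that explanation is unproven.

Here the calibrants contain the same ginseng matrix and the same protectant as the samples. Any loss of response affects both alike and is already included in the calibration slope. Doubling the answer would correct it twice and could condemn an acceptable lot.

Proceed in the ordinary way. Calculate the vial concentration as (response − intercept)/slope, then convert it to mg/kg using the sample mass, final volume and any dilution. Record that the pre-extraction spikes met 70–120% recovery with a relative standard deviation of at most 20%, and compare the result with the limit under the laboratory's normal decision rule.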